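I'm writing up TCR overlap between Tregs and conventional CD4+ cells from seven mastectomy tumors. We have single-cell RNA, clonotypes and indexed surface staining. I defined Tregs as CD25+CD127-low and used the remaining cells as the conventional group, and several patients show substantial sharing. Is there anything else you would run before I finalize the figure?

Separate the CD25+CD127+ cells from your conventional group. In breast tumors they can resemble activated Tregs and share many clones with them, inflating your overlap. Evidence is limited, so check their FOXP3, CCR8, LAYN and CTLA4 against both Tregs and CD25-negative cells from each tumor. Keep all three groups and report each pair's Morisita–Horn similarity per patient: 2Σpq / (Σp² + Σq²), where p and q are clone frequencies. If the double-positive cells prove Treg-like, clones shared only between them and Tregs are no evidence of sharing between lineages.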